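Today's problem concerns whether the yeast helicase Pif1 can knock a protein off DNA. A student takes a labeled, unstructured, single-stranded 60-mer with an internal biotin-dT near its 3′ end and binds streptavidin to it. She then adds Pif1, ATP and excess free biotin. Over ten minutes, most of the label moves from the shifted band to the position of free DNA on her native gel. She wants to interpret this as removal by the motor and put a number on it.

Her reading is sound, and it is worth seeing why. Streptavidin can give a false impression of removal when it sits on standard biotin-dT within a duplex, because it dissociates appreciably from that site unaided. On a short fork, binding it first can also depress unwinding by a helicase such as CMG, apparently by obstructing loading. Those circumstances call for a firmer attachment and for loading the enzyme first.

Now look at her substrate. It is a single strand with no partner. Streptavidin remains stably bound to such DNA over a short assay. There is also no fork junction to crowd, and a long stretch of open DNA lies on the 5′ side, from which Pif1 approaches. She can keep her streptavidin and her mixing order.

So we analyze the experiment in the normal way. First, subtract the background from the shifted and free bands in every lane. Second, divide the free signal by the sum of the two, and call that fraction F. Third, allow for DNA that was free at the outset. The fraction displaced at time t is F(t) minus F(0), all divided by one minus F(0). Fourth, plot that value against time beside the routine controls lacking ATP or enzyme, which any claim about a motor needs. Finally, repeat the experiment independently and report a half-time, or an observed rate constant if a single exponential describes the curve.

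The free biotin is what makes the arithmetic work. It fills the sites on released streptavidin, so the protein cannot return to the DNA and erase the event she is counting.

She should describe the result as displacement under her stated conditions. It includes the time Pif1 takes to bind and any unsuccessful attempts, so it is not a speed in nucleotides per second.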